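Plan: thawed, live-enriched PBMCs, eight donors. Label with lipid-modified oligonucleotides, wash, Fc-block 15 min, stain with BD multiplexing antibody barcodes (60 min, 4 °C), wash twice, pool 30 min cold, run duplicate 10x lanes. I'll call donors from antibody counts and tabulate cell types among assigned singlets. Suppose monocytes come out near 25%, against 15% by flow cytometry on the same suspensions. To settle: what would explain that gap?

The flow and 10x figures have different denominators. Flow counts all live cells, whereas my table counts only those with a confident antibody call. Could that filter favour monocytes? They are large and offer more surface for antibody, so they tend to collect more tag counts. Small resting lymphocytes sit nearer background, and one threshold across all cell types could leave many of them unassigned.

How much loss would it take? Starting with 15 monocytes and 85 other cells, I reach 25% by keeping all the monocytes and only 45 of the others. That means losing roughly half the lymphocytes, or 40% of all cells. This is plausible with weak staining, but an unassigned fraction of only 5% could not do it. Duplicate lanes would agree regardless, since they share the staining.

I can check this without another run. I'll type all cells passing RNA quality filters, including antibody negatives, and calculate the assignment rate for each type. Then I'll call donors independently from the lipid barcodes or expressed SNPs. If monocytes fall to about 15%, the antibody filter is responsible. If they stay near 25%, I need to look at cell recovery and the flow gate.

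The leading explanation is that poorly tagged lymphocytes were discarded, inflating the monocyte share. I should report composition from lipid or genotype assignments once that comparison confirms it.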